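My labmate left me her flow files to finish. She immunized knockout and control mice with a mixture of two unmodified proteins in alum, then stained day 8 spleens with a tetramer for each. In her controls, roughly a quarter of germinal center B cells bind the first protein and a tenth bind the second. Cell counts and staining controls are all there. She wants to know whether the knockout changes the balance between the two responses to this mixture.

My first thought is whether a shift would be visible. It can disappear when one specificity has nearly excluded the other, as happens with heavily haptenated NP-OVA, especially if only the winner is stained. That situation calls for reducing hapten density until there is a real contest.

Her controls already have two substantial populations, and she measured both. Either could gain or lose ground, so I have no reason to redesign the antigen.

I will gate live B220+ Fas+ GL7+ cells, set tetramer boundaries from her staining controls and apply them without looking at genotype. For each mouse, I will divide the frequency of first-protein binders by that of second-protein binders. I will compare log ratios between groups and give the fold change with a confidence interval. Both frequencies, their sum and total germinal center numbers belong in the same figure.

If the interval is tight around no change, I can take that at face value for this mixture on day 8. If the ratio moves, I will report the direction and leave the mechanism open.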